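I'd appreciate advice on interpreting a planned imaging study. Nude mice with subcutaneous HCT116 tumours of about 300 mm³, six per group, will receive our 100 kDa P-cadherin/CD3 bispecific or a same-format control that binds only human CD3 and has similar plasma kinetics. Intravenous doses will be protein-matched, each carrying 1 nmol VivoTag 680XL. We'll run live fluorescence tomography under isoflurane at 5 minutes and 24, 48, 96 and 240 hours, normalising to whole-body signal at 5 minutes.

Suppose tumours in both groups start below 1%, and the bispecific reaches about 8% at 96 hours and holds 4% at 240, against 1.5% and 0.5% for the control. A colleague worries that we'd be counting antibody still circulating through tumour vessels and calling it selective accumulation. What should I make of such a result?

Tomography does count dye inside vessels, so the question is how much signal blood could supply. Your 5-minute scan gives a good estimate. At that point nearly the whole dose is circulating and very little has entered tissue, yet the tumour holds under 1%. Plasma levels only fall from there, so by 96 hours the vascular contribution should be a fraction of that. To reach 8% from blood alone, tumour blood volume would have to rise more than eightfold in four days even with no clearance, far beyond what growth would provide.

The control points the same way. With similar plasma kinetics in the same tumour model, it has about the same vascular contribution, and it also captures passive leakage and retention of a protein of this size. All of that together gives only 1.5% at 96 hours and 0.5% at 240. The CD3 arm is shared and has no human target in these mice, leaving P-cadherin binding as the relevant difference.

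The bispecific would exceed the control about fivefold at 96 hours and eightfold at 240, or by 6.5 and 3.5 percentage points. A ratio that widens as blood clears is what you would expect from bound antibody staying behind.

Provided the animals agree reasonably within each group, you should read this as selective, P-cadherin-dependent tumour accumulation, with label retained out to ten days. Circulating antibody cannot account for it.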